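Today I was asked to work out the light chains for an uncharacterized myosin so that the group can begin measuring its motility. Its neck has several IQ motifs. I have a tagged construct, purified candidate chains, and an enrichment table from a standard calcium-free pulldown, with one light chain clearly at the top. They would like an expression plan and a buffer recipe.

What does first place actually tell me? It shows that this chain survives washing on at least one motif. Most of the neck could still belong to calmodulin, which can vanish from calcium-free beads even when the motor needs it under those same conditions.

So I want matched pulldowns, one with 1 mM EGTA and one with 1 mm-free ambiguity removed by using 1 mM calcium, each controlled by removing the IQ motifs. Either can nominate a partner, and calmodulin gets tested anyway. I'll express it alongside the top hit and keep some free during purification.

The recipe has to come from add-back. I'll vary each chain singly and in combination in EGTA gliding assays, going up to about 10 µM calmodulin, and look for a speed plateau. Simply flooding the assay with the top hit could slow things by crowding calmodulin out. If calmodulin rescues and the hit antagonizes it, only calmodulin goes in the buffer, at saturation.

If additions do nothing and chain ratios plus total mass show a full neck, I can drop supplements.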